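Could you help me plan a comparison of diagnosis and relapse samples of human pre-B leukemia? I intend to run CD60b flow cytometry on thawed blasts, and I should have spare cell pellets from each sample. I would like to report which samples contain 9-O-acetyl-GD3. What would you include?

Give those pellets priority, because flow cytometry alone cannot answer your question. CD60b antibodies detect many proteins on blots of this leukemia, including bands near 75 and 100 kDa, the latter containing nucleolin. Resemblance between their O-acetylated sugars and the lipid's is the likely cause, and proteins may contribute on intact blasts as well.

Start by extracting lipids for mass spectrometry or thin-layer immuno-overlay. Use no alkaline step, or you will lose the O-acetyl groups. Finding the ganglioside shows that a sample contains it, although its share of the fluorescence remains open.

Should you also want to discuss what is being stained, blot some lysate and expose matched strips to active or inactive 9-O-acetylesterase before adding antibody. Include an isotype control, and check deacetylation with a 9-O-acetyl sialic acid probe. Bands removed only by active enzyme are O-acetylated proteins that might contribute, whereas persistent or isotype-positive bands indicate other binding or background.

Make two columns in your results, one for CD60b reactivity and one for lipid confirmation, and use only the second to name samples containing the ganglioside.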